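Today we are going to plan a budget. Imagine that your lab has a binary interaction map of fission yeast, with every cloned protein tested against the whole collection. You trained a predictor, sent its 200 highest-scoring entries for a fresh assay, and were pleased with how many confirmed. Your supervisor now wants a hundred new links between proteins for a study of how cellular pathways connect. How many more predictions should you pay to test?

Notice that the whole collection includes the bait itself, so some of those confirmations may be homodimers. They are real, but they link no two proteins.

Work out the odds. For N proteins with S self-interactions, the rate on the diagonal is S/N. With E interactions between different proteins, the rate elsewhere is E/[N(N−1)/2]. The first can be tens of times the second. A model that favors the diagonal can thus shine in cross-validation and at the bench, and dividing a hundred by its overall confirmation rate could leave you badly short.

So count the self-pairs among your 200, and split the results by pair type. For each type, calculate positives/(positives + negatives) with a confidence interval, listing failed tests and autoactivators separately. Budget from the rate for different proteins alone, allowing for failures and for lower yields further down the ranking.

What if you tested hardly any such pairs? Then you have no usable estimate yet. Mask the diagonal and training pairs, rerank, and run a pilot alongside positive and random reference pairs. Compare any rival model on that same footing.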